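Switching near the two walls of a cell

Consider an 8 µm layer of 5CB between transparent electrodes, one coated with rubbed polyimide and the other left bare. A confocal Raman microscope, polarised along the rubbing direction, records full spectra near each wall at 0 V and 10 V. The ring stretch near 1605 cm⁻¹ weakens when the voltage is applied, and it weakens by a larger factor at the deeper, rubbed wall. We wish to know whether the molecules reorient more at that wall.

Most people would divide the field-off peak by the field-on peak at each wall and attribute the difference to anchoring. However plausible that explanation sounds, the gap can be mostly optical. Switching changes the refractive index, which shifts and distorts the focus even with the stage stationary. The resulting signal change depends on depth and voltage, so it survives the division.

Instead, normalise every spectrum to the polarisation-insensitive 5CB band at 625 cm⁻¹, which comes from the same sampled volume. First rotate the laser polarisation on a uniformly aligned, untwisted cell. This band should stay constant while the ring stretch oscillates, or the correction will fail.

With S as the ring-stretch intensity and N as the reference intensity, calculate at each depth

R = (S_off/N_off)/(S_on/N_on).

Compare the R values, including the noise in N in their uncertainties. A gap that disappears was optical, and only one that remains supports different reorientation. Judge initial ordering separately from field-off S/N. Similar R values cannot exclude an anchored layer thinner than the depth resolution.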